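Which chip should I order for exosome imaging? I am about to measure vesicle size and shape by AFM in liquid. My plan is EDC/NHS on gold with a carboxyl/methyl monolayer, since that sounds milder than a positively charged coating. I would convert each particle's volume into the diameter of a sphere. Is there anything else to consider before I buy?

Best answer: Try mica coated with poly-L-lysine and then glutaraldehyde first. Although your option sounds milder, it can catch fewer vesicles, squash them more and return diameters around half as large. Rupture or preferential binding of small particles may be responsible, and converting volumes to spheres undoes neither. Support for this ranking is narrow, and other gold coatings may differ, so size the same batch by electron microscopy. Keep whichever surface reproduces that distribution better, especially its large end, even if particles on the other look nicely round.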